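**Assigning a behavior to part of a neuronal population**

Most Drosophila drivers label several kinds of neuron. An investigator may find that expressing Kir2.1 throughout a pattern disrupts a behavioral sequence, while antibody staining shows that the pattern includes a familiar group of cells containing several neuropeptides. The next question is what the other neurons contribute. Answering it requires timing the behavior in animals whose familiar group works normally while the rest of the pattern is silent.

Gal80 protects a cell only when there is enough of it to block that cell's Gal4. A line named for the group's defining marker can fall short, while one made from a co-expressed gene succeeds. Choose the line by its performance against the actual driver.

1. List the group's markers in each segment, and identify the cells with the greatest influence on the readout. For pupal ecdysis, these lie in abdominal neuromeres 1–4 and express CCAP, MIP, allatostatin CC and both bursicon subunits.

2. Consider Gal80 lines for every marker listed. This is the decisive step. CCAP-Gal80 only partly blocks MIP-Gal4 in neuromeres 1–4, so the better starting choice is Burs-Gal80 or the more narrowly expressed Pburs-Gal80, either of which suppresses it there.

3. Determine what the substitute leaves uncovered. Bursicon lines should not protect the CCAP/MIP neurons of neuromeres 8–9, which are mapped as lacking bursicon. Adding CCAP-Gal80 may cover them, but the combination is untested and must be validated.

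4. Combine each candidate with the experimental driver and UAS-mCD8-GFP. Stain for GFP and the peptide in all relevant segments at the stage to be scored. Accept a line when the spared cells contain peptide without GFP and the targets retain GFP. Success against another driver is insufficient.

5. Time the behavior with each Gal80, without Gal80 and in parental controls. Consult the staining to judge whether differences arise from leakage or coverage.

Completion of the behavior does not establish full protection. Partly silenced initiating neurons may still act, but would be expected to act later, obscuring an acceleration. The size of this bias is unknown.

The ranking above rests on qualitative larval reporter staining and can vary with driver or insertion, which makes step 4 essential. A leaky line may still serve when the spared cells need only remain functional.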